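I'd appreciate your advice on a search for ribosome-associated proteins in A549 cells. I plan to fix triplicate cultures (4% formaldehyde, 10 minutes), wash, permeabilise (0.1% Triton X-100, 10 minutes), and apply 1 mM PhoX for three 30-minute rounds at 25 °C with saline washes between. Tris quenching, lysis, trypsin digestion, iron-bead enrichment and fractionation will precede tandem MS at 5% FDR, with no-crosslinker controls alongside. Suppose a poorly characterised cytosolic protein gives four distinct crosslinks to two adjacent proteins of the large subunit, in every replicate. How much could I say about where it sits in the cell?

PhoX has a short, rigid spacer, so a link places two lysine alpha carbons within roughly 20–25 Å. Four links to two adjacent ribosomal proteins therefore carry real positional information, provided that the contacts are native and correctly identified.

One concern is that three rounds of crosslinker could progressively distort proteins or trap chance encounters. However, the cells are already fixed, which restricts movement, and the later rounds mainly replace hydrolysed reagent and increase yield. To change the interpretation, distortion would have to bring the same protein repeatedly to one small patch of the ribosome. Local flexing might add a few ångströms to an individual link, while random encounters should scatter links over many ribosomal and other abundant proteins. Neither readily explains this cluster. Mapping the dataset's links within the ribosome onto a known structure would show whether overlong distances are unusually common.

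A second concern is identification, because a global 5% FDR can conceal a considerably higher error rate among links between proteins. That would matter for a single link. Four distinct pairs converging on neighbouring subunit proteins in every replicate are very unlikely to be false together, assuming that the peptides are unique, the spectra support both partners and the signals are absent from the no-crosslinker controls.

It would therefore be reasonable to say that at least some of this protein sits on or immediately beside the large ribosomal subunit in fixed A549 cells, near those two proteins, and very probably does so in living cells. The linked lysines can locate the approximate site and support coarse docking. They do not show what fraction is bound, particularly as Triton may remove part of the free pool, or establish a role in translation. Nor do they alone distinguish free 60S subunits from translating ribosomes, or cytosolic from ER-bound ones. Polysome profiling and imaging would address those finer questions.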